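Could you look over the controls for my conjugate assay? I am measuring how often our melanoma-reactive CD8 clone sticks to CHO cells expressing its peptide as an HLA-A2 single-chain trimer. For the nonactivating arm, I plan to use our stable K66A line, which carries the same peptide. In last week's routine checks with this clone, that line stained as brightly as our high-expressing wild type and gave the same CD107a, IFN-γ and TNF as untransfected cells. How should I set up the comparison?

Go ahead with your K66A line. That mutation causes trouble when it is borrowed from work on other peptides and receptors and simply assumed to be silent. A sensitive T cell may still respond to it, and surface expression can drop even though the peptide is tethered. For an untested TCR, V152E would be the better first construct.

Your routine checks already answer both concerns. They used this clone and this peptide at high, matched density, and all three activation markers were at background. A new mutant would gain you nothing here.

Label the T cells and CHO cells with different dyes. Mix the T cells with wild-type, K66A or untransfected targets at the same ratio, spin briefly, and incubate at 37 °C over a short time course. Resuspend every tube in the same way, fix, and count double-positive events by flow cytometry, leaving out the usual singlet gate. Report conjugates as a fraction of all T-cell events, and stain a spare aliquot of each target for HLA-A2 on the day.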